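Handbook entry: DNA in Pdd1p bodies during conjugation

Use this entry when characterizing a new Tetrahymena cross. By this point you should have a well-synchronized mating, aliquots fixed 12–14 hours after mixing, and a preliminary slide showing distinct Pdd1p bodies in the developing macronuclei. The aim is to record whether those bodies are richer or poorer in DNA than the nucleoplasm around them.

1. Co-stain Pdd1p with a sequence-independent anti-double-stranded-DNA antibody from another host. The bodies label intensely and probably concentrate DNA, although their weak DAPI staining suggests the opposite.
2. Validate any substitute dye against that antibody, because DAPI's failure is unexplained and may be shared.
3. Trace bodies from Pdd1p, since DAPI thresholds can lose them. Record background-subtracted body-to-nucleoplasm ratios for both DNA labels as relative staining only.
4. Confirm DNase sensitivity and locate an eliminated repeat by fluorescence in situ hybridization, because the evidence is qualitative and needs independent support.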